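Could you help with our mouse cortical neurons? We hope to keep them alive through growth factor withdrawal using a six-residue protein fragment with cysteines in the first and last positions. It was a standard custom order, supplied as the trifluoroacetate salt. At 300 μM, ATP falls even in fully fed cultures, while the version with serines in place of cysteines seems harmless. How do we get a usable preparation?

Most people would first pay for higher purity or a counterion exchange. Neither changes the peptide's ends, which are my main suspect. A standard order leaves them free, and a peptide with terminal cysteines can badly injure cells in that form even though it protects when capped. Your serine version has no thiols, so it cannot vouch for the parent's safety.

Look for H- and -OH on the certificate, and see what any protocol you borrowed actually specified. If your ends are free, expect harm at this dose and have both peptides remade with N-terminal acetylation and C-terminal amidation.

Then expose fed neurons to the old and new material at 10–600 μM, keeping your usual medium, density and timing. Include several points at 20–50 μM, since neurons may need only that much. Divide each blank-corrected signal by the blank-corrected untreated signal, and attempt rescue with reduced, capped peptide only where the ratio is about 0.9 or higher.

The toxicity is not well characterized. Peroxide formation is a plausible cause, which you can test by adding catalase to parallel wells.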